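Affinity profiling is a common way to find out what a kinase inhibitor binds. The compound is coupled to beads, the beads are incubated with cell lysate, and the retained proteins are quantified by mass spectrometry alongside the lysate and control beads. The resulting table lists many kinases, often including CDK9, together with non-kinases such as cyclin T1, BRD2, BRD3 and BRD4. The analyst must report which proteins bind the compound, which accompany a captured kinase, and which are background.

When BRD2, BRD3 and BRD4 are enriched together, treat them as putative direct binders. Assigning BRD4 to its partner CDK9 undercounts targets, because chemically diverse kinase inhibitors can occupy bromodomain acetyl-lysine pockets, even without a familiar acetyl-lysine mimic. Broad-spectrum beads capture CDK9 anyway, so its presence says little.

Begin with the ligand's record. VI16743 and linkable SB203580 enrich all three proteins, and bisindolylmaleimide X, CTx0294885 and linkable dasatinib do so more weakly. That evidence is enrichment alone, whereas competition and mutagenesis support direct binding for LY294002.

Next, examine BRD2 and BRD3. They lack the C-terminal motif through which BRD4 recruits CDK9-cyclin T, so their enrichment favors bromodomain binding. Measure it against ligand-free beads, since a kinase-inactive analogue may still bind bromodomains. If the record or family-wide enrichment supports it, write "putative direct binder, probably through its bromodomains; indirect capture not excluded." If BRD4 comes with CDK9 and cyclin T while BRD2 and BRD3 are detectable in lysate but unenriched, indirect capture remains a good explanation.

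Test the label with separate dose series of free ligand, a BET bromodomain inhibitor, and MgATP or a selective CDK9 inhibitor. Free ligand shows only specificity, because partners leave with their targets. Displacement by the BET inhibitor, with retention when CDK9 is displaced, supports direct binding. A curve that tracks CDK9 under kinase-selective competition supports indirect capture.

To estimate affinity, correct for depletion by repeating the pulldown on the vehicle control's flow-through. For each protein, apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity).

Finally, confirm the site with pocket mutants, such as BRD4 Y97A for the first bromodomain and Y390A for the second. On beads that bind both domains, a competitor selective for one can look tens of times weaker than it is.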